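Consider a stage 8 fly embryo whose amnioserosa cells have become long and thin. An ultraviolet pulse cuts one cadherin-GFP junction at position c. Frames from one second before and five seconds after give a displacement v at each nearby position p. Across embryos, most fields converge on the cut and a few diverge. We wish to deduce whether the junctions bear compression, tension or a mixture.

Since c−p points towards the cut, cos θ = v·(c−p)/(|v||c−p|) is positive for inward motion. Equating negative values with tension assumes that only the junction broke. Here, however, nuclei often underlie junctions, and hitting them correlates with divergence, for unknown reasons. If a fraction h of cuts hit nuclei,

P(outward) = h·P(outward | hit) + (1−h)·P(outward | spared).

Only P(outward | spared) bears on tension, and cadherin images cannot isolate it. Therefore, co-image histone-RFP, minimise h by selecting nucleus-free sites from fresh stacks, and classify damage afterwards, blind to direction. Interpret the spared cuts and list hits separately.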